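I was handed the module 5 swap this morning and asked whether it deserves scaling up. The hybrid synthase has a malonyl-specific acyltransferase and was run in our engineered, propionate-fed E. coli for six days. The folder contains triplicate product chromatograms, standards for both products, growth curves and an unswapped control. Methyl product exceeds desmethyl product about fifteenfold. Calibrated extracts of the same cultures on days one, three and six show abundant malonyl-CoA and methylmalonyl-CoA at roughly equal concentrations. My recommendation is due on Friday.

My first question is whether this ratio describes the enzyme or its supply. Propionate-fed E. coli often has plenty of methylmalonyl-CoA and very little malonyl-CoA, especially after growth stops. A sound malonyl domain can then make mostly methyl product, and I would need to add MatC, MatB and malonate before judging it.

But these cultures had ample, similar amounts of both extenders from early production through harvest. There is no shortage to correct, so I can do the ordinary analysis with what I have.

First, I will match retention times and masses to the standards, and check that the peaks lie within the calibrated range.

Second, I will convert the areas into titres and calculate the molar ratio for each flask, reporting the mean and spread.

Third, I will compare growth and total product with the unswapped control. That tells me whether the swap also cost overall output.

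Fourth, I will read the ratio as selectivity. Desmethyl/methyl is approximately the module's selectivity multiplied by the malonyl-CoA/methylmalonyl-CoA ratio. With that last term near one, selectivity is around 1/15. I will keep the figure approximate because extracted pools are imperfect measurements, but a modest error would not reverse the conclusion.

Fifth, I will attribute the preference to the whole module. These data do not tell me whether the cause lies in the annotation, the folding of the hybrid or downstream processing of the desmethyl intermediate. I will check the plasmid sequence to make sure we tested the intended construct.

Provided those checks hold, Friday's note will say that this hybrid favours the methyl product and should not be scaled up for desmethyl production. I will suggest trying different junctions or another donor domain, using the same host and feed.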